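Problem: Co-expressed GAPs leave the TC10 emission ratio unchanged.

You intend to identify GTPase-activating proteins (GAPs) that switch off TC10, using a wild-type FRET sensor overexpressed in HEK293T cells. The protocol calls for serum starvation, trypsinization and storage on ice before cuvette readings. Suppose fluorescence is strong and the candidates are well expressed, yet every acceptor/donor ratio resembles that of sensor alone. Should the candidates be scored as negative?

The TC10 sensor's starting level in HEK293T cells depends on how they are prepared: it is close to fully active in fixed, attached monolayers and at its floor in starved, trypsinized, chilled suspensions. A GAP cannot push it below that floor, so flat cuvette readings do not count against your candidates.

To correct this, repeat the transfections on poly-L-lysine-coated plates and omit starvation. After 48 hours, treat the attached cells for 15 minutes with 1.0% formaldehyde in PBS. Give them two PBS washes and measure at once, in the wells. Include sensor alone as the reference and p50RhoGAP, which lowers the signal under these conditions, as the positive control. Adopt the whole preparation, since a single change to the old protocol, such as detaching without enzyme, is not an established way to keep the signal high.

Save the suspension protocol for exchange factors (GEFs), where a low start leaves room for a rise. Rescore each GAP by whether it brings the attached cells' acceptor/donor ratio below the reference.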